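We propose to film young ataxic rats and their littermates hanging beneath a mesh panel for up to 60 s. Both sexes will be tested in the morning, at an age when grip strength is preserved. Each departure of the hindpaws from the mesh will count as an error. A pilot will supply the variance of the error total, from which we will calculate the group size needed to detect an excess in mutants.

The calculation assumes that using less support means coping less well. Yet a capable animal can probably afford to surrender a hold that an unsteady one must keep. Your littermates could therefore collect the most errors, and no group size would rescue a test aimed in the wrong direction.

In mice, hanging by the forelimbs alone can signal better function, while strong but ataxic animals stay attached and pause. For rats this is only a suspicion, so use the pilot to check it. Have a blinded observer count hindlimb releases apart from missed grasps and grip loss leading straight to a fall, and time pauses of about 1 s or longer. Within each genotype, correlate the scores with beam missteps. If releases reflect skill, they should accompany fewer missteps. Calculate group size once that direction is established.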